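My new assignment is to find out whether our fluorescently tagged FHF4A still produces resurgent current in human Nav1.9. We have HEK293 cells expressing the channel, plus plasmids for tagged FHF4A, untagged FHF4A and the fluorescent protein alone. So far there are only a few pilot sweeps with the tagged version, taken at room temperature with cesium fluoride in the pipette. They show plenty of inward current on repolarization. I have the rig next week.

Plenty of inward current doesn't tell me that the construct works. Nav1.9 alone gives an immediate tail, then a current that swells over tens of milliseconds and stays. The evidence I need is a separate hump, peaking near 2 ms and decaying with a time constant of about 8 ms at −70 mV. A whole-step maximum could make a dead construct look active.

I'll hold at −120 mV, pulse to +30 mV for 20 ms, and return for 100 ms to levels from +10 to −100 mV, 5 mV apart. All three groups get this protocol, plus activation and availability curves.

Next I'll superimpose normalized traces to see what the fluorescent-protein cells lack. The hump should show from about −55 mV downward and be biggest near −85 mV.

The decision that matters most is where the cursors go. The first belongs where control tails have nearly vanished, and the second before the slow current gets going. I can start at 4 ms, but that sacrifices around 20% of the peak at −70 mV, so earlier is better if the controls are clean. Then the cursors stay put.

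For each cell I'll compute 100 × (largest leak-subtracted inward current between the cursors)/(peak transient current near −30 mV). I won't deduct the end-of-step level, since whatever grew after the hump would come straight out of my answer.

To check the assignment, I'll lengthen the return step to 1 s. The hump should die away while the slow part remains. I'll plot that remainder against voltage beside activation(V) × availability(V) × (V − Erev), using each group's own curves, because A-type FHFs can move availability by about +10 mV. Matching shapes would support window current without proving it, and I'll report it separately.

If even untagged FHF4A gives no hump, I'll try 1 mM A-type FHF N-terminal peptide in the pipette as a positive control.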